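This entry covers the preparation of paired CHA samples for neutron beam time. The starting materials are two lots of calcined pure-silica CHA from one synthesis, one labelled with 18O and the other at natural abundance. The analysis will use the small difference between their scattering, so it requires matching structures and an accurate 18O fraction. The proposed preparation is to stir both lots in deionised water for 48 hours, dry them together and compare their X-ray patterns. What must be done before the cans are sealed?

Ordinary liquid water removes oxygen label from pure-silica CHA at room temperature, even when the solid is hydrophobic and has no detectable silanols. The proposed wash would shrink the isotope contrast, and the two X-ray patterns could still match.

Why would a hydrophobic solid do this? Probably a little water enters the crystals and breaks and re-forms silicon–oxygen bonds, and abrasion and warm drying may contribute. That explanation is not settled, but the steps below are the same whether or not it is right.

1. Keep the labelled lot away from liquid water by default. First try preparing both lots without the wash, which keeps their histories matched. Use spare unlabelled powder for any aqueous development work.

2. If washing is required, test it before committing the lot. Split a small labelled portion, give half the exact 48-hour treatment and keep half dry. Dry both identically, so that the wash is the only difference between them.

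3. Compare the isotope contents of the halves, counting a drop beyond measurement scatter as lost label. This lot needs an analysis that detects 18O, such as mass spectrometry. The comparison of 17O NMR intensity per unit mass applies only to 17O-labelled powder.

4. Do not rely on shaking to protect the label. It gives CHA about half the uptake from labelled water that stirring does, so substantial exchange remains.

5. Examine both lots by diffraction and 29Si NMR to assess the structural match. CHA gains silanols in water, most when stirred, so washing only one lot would spoil the pairing. Neither technique reports isotope content.

6. Measure the 18O fraction of the final powder shortly before loading. Washing invalidates the earlier value, and retention during dry storage has not been established.

Seal the cans once that result is in hand, and use it in the scattering analysis.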